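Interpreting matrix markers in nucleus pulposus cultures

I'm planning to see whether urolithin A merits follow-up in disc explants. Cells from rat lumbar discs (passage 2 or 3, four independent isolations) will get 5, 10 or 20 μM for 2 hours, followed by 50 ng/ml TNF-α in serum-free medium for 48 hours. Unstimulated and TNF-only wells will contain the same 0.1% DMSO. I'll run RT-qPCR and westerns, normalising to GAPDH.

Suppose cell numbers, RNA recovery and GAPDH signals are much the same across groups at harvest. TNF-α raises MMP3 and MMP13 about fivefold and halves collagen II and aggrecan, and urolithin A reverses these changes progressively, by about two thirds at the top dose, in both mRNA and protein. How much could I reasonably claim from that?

The obvious reading is that urolithin A dose-dependently counteracts the catabolic response to TNF-α, with agreement between mRNA and protein across four isolations.

Toxicity could undo that reading if MMP levels fell because cells were dying or shutting down. That should show up as fewer cells, less RNA or weaker GAPDH signals, and yours are all steady. Collagen II and aggrecan also rise as the MMPs fall, which general cell damage would not readily produce. Slower growth is an equally poor explanation, since final cell numbers match and serum-free cultures divide little anyway. DMSO is matched too.

The protective reading therefore holds. You can claim that urolithin A pretreatment at 5–20 μM attenuates TNF-α-induced MMP3 and MMP13 expression and preserves collagen II and aggrecan expression in cultured rat nucleus pulposus cells, offsetting about two thirds of the change at 20 μM. That justifies moving to explants to test whether tissue matrix is preserved.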